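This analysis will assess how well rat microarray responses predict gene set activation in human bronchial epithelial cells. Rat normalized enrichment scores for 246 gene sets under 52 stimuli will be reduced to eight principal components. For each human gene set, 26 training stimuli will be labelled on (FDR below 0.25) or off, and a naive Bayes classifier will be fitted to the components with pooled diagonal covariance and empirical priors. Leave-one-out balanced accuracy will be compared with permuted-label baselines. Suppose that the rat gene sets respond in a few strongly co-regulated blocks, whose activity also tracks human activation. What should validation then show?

Interpretation depends first on whether the reduction keeps the predictive signal. A few strongly co-regulated blocks will account for much of the variance among the 246 rat gene sets, so eight components should capture them comfortably. Because block activity tracks human activation, on and off stimuli should occupy different positions along those components.

Correlation among gene sets might seem to threaten naive Bayes, which would count redundant inputs as independent evidence. Here, however, the classifier receives components, and each block's redundancy has already been collapsed. The components are uncorrelated across the stimuli used to derive them. Some within-class correlation may remain, but it would have to be severe to erase a strong separation. Pooling the diagonal covariance also keeps the number of fitted parameters manageable for 25 stimuli per fold.

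Each human gene set will be judged against its own permutation distribution, which shares its class proportions and should centre near a balanced accuracy of 0.5. Sets that are on under only one or two stimuli will provide too few examples for a useful estimate, and individual scores will be fairly coarse with 26 observations.

Validation should therefore show balanced accuracy clearly above the permuted baselines overall, with the best performance for human gene sets that follow the rat blocks closely and have reasonable numbers of both on and off stimuli.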